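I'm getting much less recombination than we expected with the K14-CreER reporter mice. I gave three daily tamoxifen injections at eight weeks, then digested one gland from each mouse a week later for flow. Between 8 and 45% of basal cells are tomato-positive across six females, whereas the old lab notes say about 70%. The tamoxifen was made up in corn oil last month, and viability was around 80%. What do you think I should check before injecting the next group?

My first suspect is the tamoxifen dose actually delivered, since that spread suggests uneven dissolution or leaky injections. I'd check these in order:

- Look for crystals in the stock, but replace it regardless. Dissolve at 20 mg/mL in corn oil, shaking overnight at 37°C in the dark, and use it within a week.
- Compare your dose with the old notes. A common regimen is 75 to 100 mg/kg intraperitoneally for five days, so three may fall short. Warm the oil, use a Luer-lock syringe, and pause before withdrawing the needle.
- Regate your existing files on live, lineage-negative, CD49f-high, EpCAM-low singlets. Stromal contamination dilutes the percentage, so be suspicious if the tomato-negative cells cluster at the gate's edge. Your viability is fine.
- Confirm that the 70% came from the same Cre line, reporter, age and chase, since K14-CreER lines differ in mammary efficiency.

If you saved another gland, stain sections for K5 and compare with tomato. Widespread labeling there implicates the digestion or gating, while sparse labeling means poor induction.

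Before committing the cohort, pilot fresh stock for three versus five days in three mice each, within your approved dosing. If both stay low, try gavage and recheck the breeders' genotypes. Higher doses can disturb the gland itself, so use the lowest that works.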